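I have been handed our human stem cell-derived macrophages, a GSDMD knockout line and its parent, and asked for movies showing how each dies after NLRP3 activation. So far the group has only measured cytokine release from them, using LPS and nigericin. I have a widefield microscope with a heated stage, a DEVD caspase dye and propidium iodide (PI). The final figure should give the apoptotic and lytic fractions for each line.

Most people would keep the nigericin and count balloons. But in mouse macrophages lacking GSDMD, it can produce a necrotic appearance even with apoptotic caspases running, probably an osmotic side effect. That makes 5 mM ATP my first choice for judging shape. Reports from different groups disagree, and my cells are human, so I will pilot both triggers alongside blots for cleaved caspase-3 and caspase-8.

Could I just count DEVD-positive cells? No, the pyroptotic parent line should light up as well. I need to know whether the dye appears before the membrane fails.

I will start with 100 ng/mL LPS for three hours, with DEVD dye and 0.1 µg/mL PI present for the last two. Then I will take a baseline, stimulate, and capture frames every few minutes, running past two hours.

Each cell gets a lag, PI onset minus DEVD onset. Those that shrink and fragment, with lags clearly exceeding the parental spread, are apoptotic. Swollen cells with coincident signals are lytic, and mismatches stay ambiguous. An ATP well with NLRP3 blocked will help me discount harmless blebbing.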